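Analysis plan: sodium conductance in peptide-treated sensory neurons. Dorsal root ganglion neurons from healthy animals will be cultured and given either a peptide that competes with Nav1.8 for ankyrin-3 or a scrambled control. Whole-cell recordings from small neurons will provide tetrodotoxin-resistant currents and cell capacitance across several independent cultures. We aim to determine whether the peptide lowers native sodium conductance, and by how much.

The primary comparison will be peptide against scramble in sensitized neurons. Ankyrin probably retains extra channels delivered to the surface by cAMP signaling, so resting cells can show no difference even with an active peptide.

After 24 hours with peptide, each coverslip will receive 250 µM 8-Br-cAMP for 30 minutes at 37°C, immediately before recording. Smaller unstimulated groups will be included. The endpoint is Gmax = Imax/(Vtest − Vrev), using peak current density, its test voltage and the sodium reversal potential.

We will first verify that stimulation raises conductance in scrambled controls. Otherwise, a negative result will be considered uninterpretable. Activity will be declared if the culture-adjusted confidence interval for the primary comparison shows a reduction. Inactivity will be declared only if a valid assay excludes our prespecified minimum effect. Other outcomes will prompt repetition, and a reduction at rest will prompt checks for toxicity or direct block.

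Because published evidence is limited, local pilot variability will set group size, calculated as 16 × (SD/difference)² for 80% power.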